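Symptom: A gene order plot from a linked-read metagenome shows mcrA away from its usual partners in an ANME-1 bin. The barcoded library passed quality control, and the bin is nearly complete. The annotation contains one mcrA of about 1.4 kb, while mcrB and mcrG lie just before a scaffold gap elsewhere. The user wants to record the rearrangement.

Action: Check for two copies first. Gene callers can miss an operon mcrA cut by a gap, leaving only a truncated duplicate annotated. Search the raw DNA between mcrG and the gap against full-length ANME-1 McrA in six frames, aligning nucleotides for tiny remnants. Look for XerC/XerD-type integrases flanking the short gene. Finding both supports a probable interrupted mcrBGA plus a separate truncated copy, especially if the sequences cover the same reference positions. Insufficient sequence leaves copy number unresolved. Only metagenome-assembled genomes support this pattern, so confirm by PCR or long reads.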